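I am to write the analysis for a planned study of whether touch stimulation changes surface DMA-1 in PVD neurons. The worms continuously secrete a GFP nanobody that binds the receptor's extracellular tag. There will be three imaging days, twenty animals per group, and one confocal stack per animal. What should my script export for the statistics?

One mean per neuron would be easiest, but it would assign all the light to the place where labelling began. Given time, a stable label spreads along whatever routes are open. I remember that mCherry in roots can drift into neighbouring cells and imitate gene expression there, and that its pattern within each cell gives it away.

My open route is endocytosis. Nanobody goes in with DMA-1, so the mean would include former surface receptor. If touch slowed uptake, my script might announce that receptor had left the membrane just when more was staying.

I cannot count on acidity and proteolysis to erase that history. The internal pool probably dominates, given that blocking uptake by removing AP-2 dims this reporter. I will export summed punctate green, summed diffuse green, total intensity and puncta per micron for each animal. Before naming any column "surface", I will request control images with RAB-7 and AP-2 markers, to tell endosomes from surface clusters and establish which pool supplies the signal.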